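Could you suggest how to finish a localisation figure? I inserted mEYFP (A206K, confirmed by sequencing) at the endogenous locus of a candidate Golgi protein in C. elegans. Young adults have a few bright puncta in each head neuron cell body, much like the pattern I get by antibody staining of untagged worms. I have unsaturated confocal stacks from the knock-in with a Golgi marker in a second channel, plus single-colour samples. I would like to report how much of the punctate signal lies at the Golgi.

You can proceed with an ordinary colocalisation analysis. I would hesitate if these were mNeonGreen puncta, since that protein can form foci unaided in worm neuronal cell bodies, even from one copy. You would then need a tag-only control and a different fluorophore. But you already have monomeric EYFP, which stays diffuse by itself, at native expression, and untagged animals show the same pattern. There is no reason to rebuild the strain.

Start by checking bleed-through with your single-colour samples and correcting any offset between channels. Outline each cell body, subtract background, and segment the puncta and the Golgi marker separately, using the same rules throughout.

For each cell, divide the punctate mEYFP intensity inside the Golgi mask by the total punctate mEYFP intensity. These cells have little cytoplasm, so estimate chance overlap by placing the puncta randomly within it and repeating the calculation.

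Average within each worm and plot observed against chance overlap, treating animals as replicates. If the overlap clearly exceeds chance, report that the protein is enriched at the Golgi.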